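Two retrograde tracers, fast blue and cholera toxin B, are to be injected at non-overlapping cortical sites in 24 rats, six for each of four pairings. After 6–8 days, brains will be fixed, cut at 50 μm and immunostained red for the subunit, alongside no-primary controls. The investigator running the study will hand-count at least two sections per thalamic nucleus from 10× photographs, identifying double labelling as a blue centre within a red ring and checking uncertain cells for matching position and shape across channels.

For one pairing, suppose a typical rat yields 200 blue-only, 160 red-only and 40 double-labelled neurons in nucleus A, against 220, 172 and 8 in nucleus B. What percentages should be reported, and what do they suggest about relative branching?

The obvious reading is that branching is more common in nucleus A. Each nucleus has 400 labelled neurons, counting each double-labelled cell once. Double labelling is therefore 40/400, or 10%, in A and 8/400, or 2%, in B. Blue-only and red-only cells make up 50% and 40% in A, and 55% and 43% in B.

Scoring by eye could undermine this, because another observer might accept or reject different borderline cells. To erase the difference, however, about 32 of the 40 calls in A would have to be wrong while those in B stood, or the scorer would have to miss four in five true doubles in B alone. That is far beyond plausible disagreement over a defined criterion, with doubtful cells checked for position and shape in both channels. The same person scores both nuclei from the same brains, with similar numbers of labelled cells, so a stricter or more lenient eye would move both figures in the same direction. A second scorer might shift the exact percentages a little, but would be very unlikely to close the gap.

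The straightforward reading holds. Report 10% for A and 2% for B in this rat, along with the mean and spread across the six rats in the pairing. Among labelled neurons, branching to these two cortical sites appears about five times as frequent in A, although most cells in both nuclei carry only one tracer.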